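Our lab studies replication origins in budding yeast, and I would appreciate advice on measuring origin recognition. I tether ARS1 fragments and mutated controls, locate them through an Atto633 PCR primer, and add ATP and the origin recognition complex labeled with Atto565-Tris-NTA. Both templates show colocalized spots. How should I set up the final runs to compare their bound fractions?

A mapping dye shares its DNA's position, so anything sticking to it scores as DNA binding. Such sticking has been reported for your labels, though only qualitatively. Blank regions cannot reveal it, and bleaching leaves dye remnants behind.

Redesign the fluorescent primer with a unique restriction site roughly six bases from its 5′ end, outside the complex's footprint. Save the DNA coordinates, cleave in the chamber, and rinse. Correct drift, drop any spots still visible, and then introduce protein. To gauge the artifact, challenge cleaved and uncleaved controls with labeled complex and with label alone.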